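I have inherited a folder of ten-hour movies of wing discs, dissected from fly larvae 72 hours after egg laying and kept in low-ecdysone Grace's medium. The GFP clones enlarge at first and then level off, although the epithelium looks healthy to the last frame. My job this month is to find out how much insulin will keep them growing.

Before I titrate insulin, I should try adenosine deaminase. Extracellular adenosine can inhibit fly cell proliferation, and my explants have lost the larva's supply of enzymes that clear it. Looking healthy doesn't rule that out. I'll culture siblings from dissection with 8.3 ng/ml enzyme or vehicle, then compare late volume growth and mitoses, keeping some unimaged to check for light damage. The reported benefit is only qualitative, so I need this comparison. If growth lasts longer, the plateau depended on our medium. Otherwise, I'll turn to oxygen, compression and insulin.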